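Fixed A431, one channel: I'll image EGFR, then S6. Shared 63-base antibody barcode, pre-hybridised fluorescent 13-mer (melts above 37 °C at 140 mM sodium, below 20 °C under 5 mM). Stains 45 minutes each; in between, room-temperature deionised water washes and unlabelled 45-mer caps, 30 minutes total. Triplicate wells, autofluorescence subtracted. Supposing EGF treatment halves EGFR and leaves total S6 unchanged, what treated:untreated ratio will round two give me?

Round two measures S6 plus any fluorescence left on the EGFR antibodies, which stay in the cells. Since EGF halves EGFR, carryover would add more to the untreated wells and pull the ratio below 1. The question is whether water leaves enough 13-mer behind to matter.

Repeated deionised water washes should take sodium well below 5 mM, where the duplex melts below room temperature. Such a short strand then dissociates quickly and diffuses out of a fixed monolayer within minutes. Each water change removes the released strands, so 30 minutes for the exchange is adequate.

The shared barcode offers a second route, because vacated EGFR barcodes could pick up fluorescent strands during the S6 stain. The 45-mer caps deal with that. Once salt is restored, they form much more stable duplexes over those sites than a 13-mer can. The S6 imager also arrives already hybridised and is stable at room temperature in staining buffer, so little is free to transfer.

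To size any remainder, let S be the S6 signal, E the untreated EGFR signal and f the fraction carried over. The measured ratio is (S + 0.5fE)/(S + fE). If the two stains are similarly bright, an assumed 5% carryover gives about 0.98. Even with EGFR three times brighter, it gives about 0.93. A431 cells have a great deal of EGFR, but ribosomal S6 is also very abundant, so a huge imbalance is unlikely. To reach 0.75, the leftover EGFR signal would have to equal the entire S6 signal, which would mean that stripping or capping had largely failed. Nothing in these conditions suggests that.

Round two should give a treated:untreated ratio of about 1.0, within the scatter of the triplicates, correctly reporting unchanged total S6.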